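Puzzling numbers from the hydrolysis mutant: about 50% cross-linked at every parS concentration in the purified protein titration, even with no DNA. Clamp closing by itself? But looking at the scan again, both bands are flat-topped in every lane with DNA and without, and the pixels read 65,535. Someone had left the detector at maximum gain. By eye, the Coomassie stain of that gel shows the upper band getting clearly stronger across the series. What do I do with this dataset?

Discard the ratios from that scan. Both bands hit the 16-bit ceiling, so they read as roughly equal, and the clipped signal cannot be recovered. The 50% is no evidence of spontaneous closure, and the Coomassie suggests that closure does respond to parS.

If the original signal survived staining, rescan at lower gain, keeping the brightest pixels below about 50,000. Coomassie can quench fluorescence, though, so the easier rescue is to quantify the stained gel itself. Take an unsaturated image, subtract local background and calculate upper band over the sum of both. The no-DNA lane then tells you how much cross-links without parS.

If the stain is overloaded, rerun leftover samples beside wild type with a short dilution series. Also check any other scans made since the gain was changed.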